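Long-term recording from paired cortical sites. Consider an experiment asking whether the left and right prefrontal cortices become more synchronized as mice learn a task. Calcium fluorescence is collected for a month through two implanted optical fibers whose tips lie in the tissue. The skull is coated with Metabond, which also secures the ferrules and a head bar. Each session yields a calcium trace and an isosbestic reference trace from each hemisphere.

Anchor the ferrules firmly to clean, dry bone with the usual cement, and let it harden fully before releasing the holders. Mechanical stability is what this experiment needs from its adhesive.

A different requirement arises when a camera views the cortex through the skull and its coating. Self-curing methacrylate and cyanoacrylate tend to retain bubbles and develop drying marks, leaving regions that can never be compared with their opposite partners. UV-cured NOA61 under a coverslip is then preferable, because the surgeon can correct the layer before solidifying it, and no chemical clearing is needed. Laboratories disagree about the size of that advantage, so users should test it by following vessel visibility in their own windows.

In the present example, light travels inside the fibers and bypasses both cement and bone. Even opaque cement would serve, and Metabond remains appropriate. Clean the ferrule faces before recording, fit each reference trace to its calcium trace, and calculate ΔF/F as (signal − fitted reference)/fitted reference. Then correlate the two corrected traces and compare sessions across learning.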